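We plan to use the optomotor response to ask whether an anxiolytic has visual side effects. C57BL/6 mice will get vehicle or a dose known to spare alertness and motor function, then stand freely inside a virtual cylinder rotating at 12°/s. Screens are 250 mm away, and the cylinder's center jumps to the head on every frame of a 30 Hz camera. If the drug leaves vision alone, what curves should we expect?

Sedation is what most people would ask about, but your choice of dose covers that. Less obviously, your apparatus answers every movement with a sudden visible change. Where such a change can itself provoke movement, the process may feed itself, and the score begins to reflect how reactive the subject is.

Each jump of your cylinder stretches the stripes on one side, which a mouse probably takes for looming. It can flinch, move the cylinder, and flinch again when it would otherwise be following the grating. Apparent acuity could fall, by an amount nobody can give you. If the drug damps that reaction, which is only a possibility, treated mice might seem to see better than controls, or a real impairment might be masked.

Healthy mice should peak near 0.2 cycles/degree and reach threshold near 0.4, but before counting on two such curves, give up the instant recentering. Drive the center from an average of about the last 0.7 seconds of head position, or 20 frames. Don't pass rotation or scored head angles through it. Trailing the head by 10 mm costs at most about 4% in spatial frequency at your distance. Tune on live, undrugged mice, stretching the average until the position logs no longer show shifts and flinches triggering each other, and run both treatment arms at that value.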